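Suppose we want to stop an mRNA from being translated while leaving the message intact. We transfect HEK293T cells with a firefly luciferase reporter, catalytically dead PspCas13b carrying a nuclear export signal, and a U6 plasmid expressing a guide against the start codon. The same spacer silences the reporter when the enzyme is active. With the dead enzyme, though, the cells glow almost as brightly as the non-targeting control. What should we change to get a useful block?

Change the guide's promoter. You exported the protein, but U6 guides stay mostly in the nucleus, even with Cas13b, so little loaded protein ever meets a ribosome. Keep your protein and spacer, and build a U1 cassette. Take about 400 bp of human U1 promoter, start transcription on adenosine, and replace the whole snRNA with your guide. Leave out stem-loop 4 and the Sm site, which triggers nuclear re-import. Keep the native downstream region and 3′ box. Now the guide is capped and exported. Compare both promoters, each against its own non-targeting control.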